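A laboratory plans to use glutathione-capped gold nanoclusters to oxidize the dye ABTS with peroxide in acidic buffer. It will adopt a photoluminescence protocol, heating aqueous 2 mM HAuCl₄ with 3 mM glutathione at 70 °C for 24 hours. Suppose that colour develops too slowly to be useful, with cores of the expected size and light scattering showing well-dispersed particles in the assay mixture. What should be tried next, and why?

Model answer. Aggregation is the obvious explanation for a slow nanocatalyst, but the scattering result removes it. More telling is that the method of manufacture was chosen for an optical property, while success is now defined by a chemical one. Conditions during formation can leave lasting differences in reactivity that size measurements miss. Adjusting only the final assay leaves those differences unexplored.

In this protocol nothing neutralizes the gold precursor, so the clusters grow near pH 2. Their rate may be well below what is attainable, and the laboratory risks wrongly dismissing ABTS as an unsuitable substrate.

Growth pH is the variable to try because of its known effect with another dye, tetramethylbenzidine (TMB). Clusters made at pH 10 oxidize TMB about 30 times faster than unadjusted ones of similar size and ligand content. Changes in ligand bonding or gold oxidation state are possible explanations, neither proven. ABTS differs from TMB in charge, so the benefit must be tested for it.

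The laboratory should prepare an unadjusted control and several batches given increasing NaOH doses before heating. These should include pH 10, which takes about 280 µL of 1 M NaOH per 20 mL. After identical heating and purification, it should compare blank-subtracted initial ABTS rates at equal gold concentration, keeping the assay buffer acidic. A parallel TMB assay at pH 3 should show whether the alkaline synthesis has worked as intended. The growth pH to adopt is whichever gives the highest rate with ABTS itself.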